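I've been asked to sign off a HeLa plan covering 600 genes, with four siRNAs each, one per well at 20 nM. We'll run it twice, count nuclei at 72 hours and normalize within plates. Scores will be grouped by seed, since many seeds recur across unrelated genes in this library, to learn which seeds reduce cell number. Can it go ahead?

Four wells for each target makes me wonder about redundancy. When only the reagents' shared action matters, a mixture may serve equally well, probably because their individual side effects fade on dilution. Pooled siRNAs can therefore rank genes as reproducibly as averaged singles, though the record is mixed and I'd check it here before using it for a ranking.

That might be perfectly true of this library without changing our answer. We're asking about seeds, the short stretches that drive much off-target silencing. What a gene ranking treats as error is our signal, and each reading must belong to one sequence.

I'll approve it as written: separate wells at 20 nM, two independent runs, and normalized scores compared across siRNAs that share a seed.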